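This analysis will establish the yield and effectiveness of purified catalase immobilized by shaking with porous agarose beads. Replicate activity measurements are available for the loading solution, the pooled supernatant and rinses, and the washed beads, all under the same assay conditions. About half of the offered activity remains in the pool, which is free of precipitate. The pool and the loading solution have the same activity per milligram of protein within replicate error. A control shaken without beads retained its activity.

The usual calculation treats activity lost from solution as bound enzyme, and it fails when shaking with a carrier also inactivates enzyme that stays dissolved. Yield then comes out too high and effectiveness too low, even with a stable bead-free control. The sign of that problem is reduced specific activity in the unbound fraction.

Here the unbound catalase has the same specific activity as the loading solution. Activity and protein therefore left the liquid in equal proportion, and activity depletion measures binding. We will use the usual calculation.

1. We will convert readings to total units for the loading solution (A₀), the pool (A₁) and the beads (A_obs), allowing for volumes and dilutions.
2. We will calculate yield as (A₀ − A₁)/A₀.
3. We will calculate effectiveness as A_obs/(A₀ − A₁).
4. We will report each as a mean with its replicate spread, and state the matching specific activities alongside them.

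No correction for inactivation or change in shaking speed is needed.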